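When two measurements pass through the same weak point, they can agree closely and both be wrong.

Optical probes estimate muscle oxygenation through the skin. Similar readings at two spacings of lamp and detector seem to exclude interference from fat. Both light paths cross that fat, however, which probably makes both understate the fall in oxygen during exercise.

Fruit flies can become immobile whether a gene is silenced by RNA interference or cut in body tissues by CRISPR, although flies inheriting no working copy move normally. So many insults sicken a fly that separate artifacts may simply look alike.

In each case, the confirming test can fail just as the first does.

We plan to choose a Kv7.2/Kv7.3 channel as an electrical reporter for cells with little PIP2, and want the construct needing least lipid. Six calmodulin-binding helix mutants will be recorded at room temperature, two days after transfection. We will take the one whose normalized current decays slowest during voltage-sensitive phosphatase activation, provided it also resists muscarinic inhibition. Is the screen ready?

Not yet, because both criteria depend on how current responds as PIP2 is withdrawn. That step is common to them as fat is to the light paths, and lingering current, like a sick fly, has several explanations. One may be slow lipid exchange. The screen could therefore select a reporter that is nearly silent in the intended cells.

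A Kv7 helix mutant can withstand both kinds of depletion while requiring more PIP2 than wild type, although examples are few. Express each candidate with and without the lipid kinase PIP5K, at fixed channel DNA amounts and subunit ratios. Keep absolute current densities at +40 mV, and divide the mean with kinase by the mean without. Favor healthy basal current and a ratio below that of wild type, which is roughly 1.5. Then assess decay and recovery separately, as measures of the reporter's speed.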